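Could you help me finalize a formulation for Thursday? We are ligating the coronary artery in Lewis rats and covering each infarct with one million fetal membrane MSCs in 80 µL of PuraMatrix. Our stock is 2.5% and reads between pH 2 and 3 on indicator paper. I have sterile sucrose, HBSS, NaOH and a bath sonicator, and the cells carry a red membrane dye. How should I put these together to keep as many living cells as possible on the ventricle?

Leave out the NaOH. It clumps the peptide and increases cell death. Sonicating the clumps restores survival, but that material leaves the heart within an hour, even if it sticks to a slide.

Thin the untreated stock by sonication, then mix 32 µL with 8 µL of 50% sucrose. With the infarct exposed, gently add your cells in 40 µL HBSS and drip it on. This gives 1.0% peptide, the top of the 0.8–1.0% window, at pH 4–5, which your cells tolerate for an hour. Confirm viability by staining, and check red-cell-label retention an hour after closure.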